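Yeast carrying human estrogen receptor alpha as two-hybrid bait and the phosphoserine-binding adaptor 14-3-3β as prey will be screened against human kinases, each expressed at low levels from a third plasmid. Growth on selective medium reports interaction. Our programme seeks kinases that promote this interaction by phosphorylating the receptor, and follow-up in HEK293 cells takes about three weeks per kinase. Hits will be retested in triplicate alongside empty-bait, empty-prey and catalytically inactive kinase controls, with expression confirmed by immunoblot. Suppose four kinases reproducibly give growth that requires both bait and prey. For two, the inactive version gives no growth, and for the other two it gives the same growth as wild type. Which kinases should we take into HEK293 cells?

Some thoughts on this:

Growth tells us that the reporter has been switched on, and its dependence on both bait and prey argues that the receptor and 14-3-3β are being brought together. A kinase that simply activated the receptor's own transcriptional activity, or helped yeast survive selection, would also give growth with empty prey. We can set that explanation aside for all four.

For two kinases, growth survives the loss of activity, so something other than their catalysis is sufficient. Bridging is plausible, given how many kinases bind 14-3-3 proteins. Would we see a difference if those enzymes also phosphorylated the receptor? We might not. Yeast that already make enough reporter product to grow well need not grow better when the interaction strengthens. Nor are the mechanisms exclusive, since an enzyme can hold its substrate and modify it too. We should record phosphorylation as undetermined for this pair.

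The other two need activity, provided their mutants are properly expressed, but growth does not identify their substrate. That earns them an earlier place in the queue without establishing that they are the only candidates.

We should test all four, accepting about twelve weeks of work. In HEK293 cells, we should look for receptor phosphorylation and 14-3-3β binding that both rise with active kinase above the inactive and empty-vector controls. We can be confident that the yeast result leaves all four open, though we cannot predict which will succeed.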